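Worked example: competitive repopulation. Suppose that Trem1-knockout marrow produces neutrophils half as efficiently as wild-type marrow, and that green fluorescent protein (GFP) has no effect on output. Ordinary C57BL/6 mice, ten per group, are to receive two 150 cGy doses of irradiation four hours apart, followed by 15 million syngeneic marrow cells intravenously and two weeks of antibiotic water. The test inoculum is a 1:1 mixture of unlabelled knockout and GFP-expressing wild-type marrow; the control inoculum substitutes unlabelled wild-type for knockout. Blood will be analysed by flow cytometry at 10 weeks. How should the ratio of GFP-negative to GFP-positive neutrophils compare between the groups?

If all neutrophils came from the graft, the GFP-negative to GFP-positive ratio would be 1 in controls and 0.5 in the test group. That calculation relies on the conditions of standard competitive repopulation, in which recipients are lethally irradiated, typically with roughly 900–1,100 cGy, and residual host cells are usually distinguished by a separate marker.

These recipients get only 300 cGy in total, which is sublethal for C57BL/6 mice. Many host stem cells will survive and recover, and their neutrophils will be GFP-negative, just like those from the unlabelled donor. Fifteen million cells should engraft substantially, but are unlikely to displace the host. Even a host contribution of 20% would move the control ratio to 1.5, and a contribution of that size or considerably more is plausible.

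Let H be host output relative to output from the GFP-positive graft. Assuming similar engraftment in both groups, the control ratio becomes H + 1 and the test ratio H + 0.5. As a rough illustration, if the host supplies half the neutrophils in controls, H is 2 and the ratios are 3 and 2.5. A true 50% defect then appears as a 17% reduction. The host term does not cancel when the groups are compared, and variation in engraftment between mice could easily obscure the remaining gap.

Both groups should therefore have ratios well above their expected values, probably both above 1, with the knockout group only modestly lower and possibly indistinguishable from controls. A clean twofold difference should not be expected, and a weak result would not show that Trem1 is dispensable. Measuring the defect requires CD45.1 recipients with CD45.2 donors, so that host neutrophils can be gated out, ideally combined with myeloablative conditioning such as two doses of roughly 500–550 cGy.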